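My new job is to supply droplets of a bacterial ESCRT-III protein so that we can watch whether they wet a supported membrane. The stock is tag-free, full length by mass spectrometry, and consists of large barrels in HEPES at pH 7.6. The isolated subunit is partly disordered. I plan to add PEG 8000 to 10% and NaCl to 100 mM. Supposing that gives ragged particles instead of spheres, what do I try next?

The obvious fear is that proteolysis has clipped off a disordered region, but the intact mass rules that out.

A region can be present and still be unavailable, though, and my starting material is a stable assembly. When subunits lock together, their floppy segments can become ordered and engaged with neighbours. Those are probably the segments needed for the shifting contacts within a droplet, so pushing the assemblies together yields solid clumps.

Ragged particles would therefore most likely be clumped barrels. More PEG would only press the same barrels harder, and I might abandon the membrane experiment for want of droplets that the subunits are able to make.

My next move is to dissociate the barrels before any crowding. I'll premix fresh protein at 64 µM in 4 M urea, then dilute it one to one with 2 M urea, 20% PEG and 200 mM NaCl, all in 20 mM HEPES. That leaves 3 M urea in the sample, where it needs to stay. Light scattering and circular dichroism should confirm that this breaks up the barrels and leaves the core folded. I won't go higher than necessary, since urea also weakens condensation.

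Then I'll look for spheres by differential interference contrast at fifteen minutes, and repeat with an assembly-defective mutant in urea-free buffer. If that condenses too, I can credit disassembly instead of unfolding, and use the mutant on the membrane.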